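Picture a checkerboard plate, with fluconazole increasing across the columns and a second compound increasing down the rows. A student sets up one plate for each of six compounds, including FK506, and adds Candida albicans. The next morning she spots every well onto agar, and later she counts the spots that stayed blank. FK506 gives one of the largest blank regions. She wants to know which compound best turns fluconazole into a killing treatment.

Should she award the prize to the biggest blank region? Think about what a blank spot means. If she transferred two microlitres, a well holding a hundred live cells per millilitre would usually give nothing. Those cells are still in the well. With calcineurin inhibitors such as FK506 and cyclosporin A, survivors can be multiplying by day three. Another compound can look identical on day one and hold them down. Her early spots cannot tell the two apart.

So she should incubate the checkerboards for 72 hours, resuspend each well, spot two microlitres onto drug-free agar, and allow one to two days for recovery. Then, for the ranking, she needs counts. She washes cells from the promising 72-hour wells and plates a hundred microlitres undiluted, along with dilutions. The score is the log of the starting count minus the log of the 72-hour count, in base ten. Three logs is fungicidal, and everything below detection ties.

The evidence for this regrowth is narrow, and its cause is unsettled. Comparing her early and late plates will show whether it happens in her strain.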